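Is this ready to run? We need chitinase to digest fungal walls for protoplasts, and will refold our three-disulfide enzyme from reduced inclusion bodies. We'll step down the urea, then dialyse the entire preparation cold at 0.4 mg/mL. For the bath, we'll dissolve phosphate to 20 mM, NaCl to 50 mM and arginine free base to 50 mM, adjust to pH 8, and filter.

One step treats an ingredient's side effect as an error to be fixed. Whenever a side effect contributes to the result, fixing it leaves you with the right ingredients and a poorer outcome.

The side effect here is a climb to about pH 10–10.5 when the free base dissolves. That alkalinity can be part of what prevents aggregation, perhaps through charge repulsion, so your adjustment could cost you the enzyme for your digests. Only one chitinase supports this, which is reason to test before using everything.

Change the order so that the phosphate and salt reach pH 8.0 first, followed by 8.71 g/L free base. Note the cold pH and leave it alone. Dialyse small bags against this and against portions taken to 9 and 8 with HCl, using fresh urea for the dilutions. Assay all three at your digestion pH, and run the full preparation in the bath that yields the most total activity.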